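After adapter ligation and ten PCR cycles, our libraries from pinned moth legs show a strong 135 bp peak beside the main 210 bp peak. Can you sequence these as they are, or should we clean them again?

Clean them again. The 135 bp peak is almost certainly adapter dimer, which clusters more efficiently than your library and can take a large share of the reads.

Your inserts are only about 75 bp, so a standard 0.8x bead cleanup would lose much of the library too. Bring one library to 50 µl, try about 1.2x, and rerun the trace, keeping the supernatant until you've checked recovery. Repeat if needed, aiming for under 1% dimer. If yields are low, pool similar indexed libraries first.

If the peak persists, use a Pippin or 3% agarose gel to recover about 160 bp and upward. Reamplify only afterward, for three or four cycles if needed. For the next batch, dilute the adapter five- to tenfold, since pinned legs give it little DNA to ligate to.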